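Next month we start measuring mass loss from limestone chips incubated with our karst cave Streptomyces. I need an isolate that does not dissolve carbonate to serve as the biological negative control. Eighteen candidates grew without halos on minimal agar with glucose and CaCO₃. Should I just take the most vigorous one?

Rescreen the candidates on sugar-free minimal agar with 2 g/l CaCO₃ before choosing, alongside identical plates containing 5 g/l glucose. Incubate for four weeks at 28°C with uninoculated controls, then pick a strain that grows on both and clears neither.

Although glucose can aid dissolution on dilute nutrient agar, it can block it on minimal medium, even in vigorous colonies. Your screen may thus have overlooked most dissolvers, and your control could attack the chips. Evidence for this is slim, but the paired plates will show whether it affects your candidates.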